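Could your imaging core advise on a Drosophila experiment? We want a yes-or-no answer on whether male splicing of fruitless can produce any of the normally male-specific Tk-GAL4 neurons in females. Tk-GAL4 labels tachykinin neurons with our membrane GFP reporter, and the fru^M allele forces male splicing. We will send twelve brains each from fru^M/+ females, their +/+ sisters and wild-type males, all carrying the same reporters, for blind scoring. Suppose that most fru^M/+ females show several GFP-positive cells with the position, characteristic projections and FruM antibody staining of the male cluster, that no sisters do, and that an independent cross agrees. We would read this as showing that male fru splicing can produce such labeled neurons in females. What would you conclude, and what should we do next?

Let's start with what a GFP-negative sister tells us. It is tempting to assume that she lacks the neurons, but nobody has measured that. She could have the same cells with Tk-GAL4 silent, and FruM might simply switch the driver on. Alternatively, FruM could rescue cells that normally die in females, which I know to be a way that some sex differences arise in the fly brain. Your images would look much the same either way.

Does that undermine your reading? It would if you claimed that male splicing creates the cells or keeps them alive. But you say that it can produce such labeled neurons in females, and both mechanisms make that true. Separating them would answer a different question.

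Could the cells be ordinary tachykinin neurons mistaken for the male cluster? FruM staining alone would not settle this, since the allele should produce FruM broadly in female cells that transcribe the relevant fru transcript. However, an impostor would also need the right position and characteristic projections, judged blind alongside real males. That is much less plausible than their being the corresponding cell type.

I also wonder about genetic background or an erratic reporter. The sisters carry the same reporters and share much of the background, and an independent cross agrees. A variant tightly linked to the allele remains formally possible, but it would have to reproduce a male feature in precisely the cells now making FruM. The splicing change explains that far more simply. Chance is no serious rival when most of twelve brains are positive against none of twelve, and the result repeats.

Finally, the females might have fewer cells than males, or less complete arbors. You asked whether any can be produced, so partial masculinization still answers the question.

With those results, I would be confident that the answer is yes: male fru splicing is sufficient to produce at least some of these Tk-GAL4-labeled neurons in females. Send the brains as planned and, if they score as described, report that conclusion without further experiments.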